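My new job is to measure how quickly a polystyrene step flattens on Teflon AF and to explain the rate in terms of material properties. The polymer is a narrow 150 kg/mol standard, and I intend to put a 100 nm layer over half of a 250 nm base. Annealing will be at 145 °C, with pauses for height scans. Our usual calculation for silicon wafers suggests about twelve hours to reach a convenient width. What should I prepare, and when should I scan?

Twelve hours would overshoot, because polystyrene slides along Teflon AF even in such gentle flow. I need its slip length b, and dewetting values can be far too large for long chains.

For levelling, 1/b = 1/b_ideal + 1/b*, with b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. Taking N = 150,000/104, a = 0.3 nm, Ne = 517 and n = 0.45 gives about 320 nm. My base plus half the step is h₀ = 300 nm, so the shallow-step approximation predicts a speed-up of 1 + 3b/h₀, roughly four. I will try three hours first, with earlier scans too.

The essential extra is an identical step on bare silicon, annealed alongside, because otherwise I could mistake sliding for low viscosity. Its height profiles, fitted with b = 0 in

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³],

give v, the ratio of surface tension to viscosity. Once late profiles collapse against x/t^(1/4), I will lock v and the measured thicknesses and fit the Teflon AF data for b alone.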